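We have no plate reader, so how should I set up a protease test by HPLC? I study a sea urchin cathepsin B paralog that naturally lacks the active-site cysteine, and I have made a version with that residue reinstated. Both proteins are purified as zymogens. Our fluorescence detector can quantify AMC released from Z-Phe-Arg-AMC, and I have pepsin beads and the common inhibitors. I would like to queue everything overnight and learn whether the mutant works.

Most people would activate one batch, queue reactions with and without 10 µM E-64, and count only the product that E-64 eliminates. That can give a false negative. The mutant may consume itself while waiting, and its other substitutions may leave it active but poorly inhibited. Run the reactions fresh, queue only quenched samples, and let the unmutated parent be your reference.

1. Check an alignment. A missing Glu245 can make Z-Arg-Arg-AMC misleading, and an altered occluding loop can do the same for CA-074.

2. Handle mutant and parent identically, alongside substrate alone, a pepsin-only mock, unprocessed zymogen and an active cathepsin B.

3. Find the best activation time on pepsin beads at pH 4 and room temperature, with several points in the first few minutes. Add 10 µM pepstatin A, spin, and start each reaction at once.

4. Try about 70 nM enzyme, 25 µM substrate and 2 mM DTT in citrate-phosphate buffer at several pH values. Quench aliquots in acid over thirty minutes, and reinject one later to verify that the quench holds. Take the initial slope of AMC peak area against reaction time. Repeat at other enzyme concentrations.

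5. Characterize E-64 and CA-074 over 0.01 to 100 µM with fifteen minutes of preincubation. Hold the vehicle equally long, or decay will look like inhibition. Calculate residual activity as (inhibited slope − blank slope)/(vehicle slope − blank slope).

6. Use gels to confirm that processed parent survives and that the mutant digests proteins with pepstatin present.

You have rescue if product formation reproducibly increases with processing and mutant concentration while parent and mock give only background. Poor inhibition or failed probe labeling does not cancel that, whereas a similarly active parent points to contamination. Experience with these enzymes is limited and yours may be inhibited normally, so treat the conditions as starting points and test a second preparation.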